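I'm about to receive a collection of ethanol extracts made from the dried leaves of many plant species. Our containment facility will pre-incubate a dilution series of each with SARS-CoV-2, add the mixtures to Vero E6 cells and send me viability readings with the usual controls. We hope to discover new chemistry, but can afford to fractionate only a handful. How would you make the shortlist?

Readings like these arise from everything ethanol pulls out of a leaf, and that commonly includes pheophorbide A from degraded chlorophyll. Tens of ng/mL can protect cells in this format, so traces can carry an extract to the top of your list.

Not every lab sees the same effect. Measure the pigment in your leading extracts by HPLC at 650 nm, then ask the facility to test the pure substance across those levels, both alongside the extracts and fully protected from light. Should darkness weaken it, have them keep the lighting constant. Should it prove inactive as normally handled, shortlist on protection.

If it works, request a full curve from three separate runs and quantify it in all your candidates. For each non-toxic dose, multiply by the pigment's mass fraction and read off how much protection that amount should give. Go to lower doses if the prediction is almost complete. Don't reject extracts simply for containing it, as they may hold something else too.

Shortlist those above 80% protection whose margin over prediction survives multiple-comparison correction and a fresh run.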